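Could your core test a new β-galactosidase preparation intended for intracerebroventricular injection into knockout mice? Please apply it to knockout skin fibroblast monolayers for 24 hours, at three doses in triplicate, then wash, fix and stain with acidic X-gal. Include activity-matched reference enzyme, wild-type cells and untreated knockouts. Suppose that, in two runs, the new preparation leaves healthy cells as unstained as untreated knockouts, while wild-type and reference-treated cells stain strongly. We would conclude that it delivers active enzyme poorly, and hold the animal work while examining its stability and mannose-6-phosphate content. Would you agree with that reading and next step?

Blue precipitate registers X-gal cleavage at acidic pH by enzyme that remains with the cells after washing and fixation. Its absence is meant to show poor delivery of active enzyme. For that inference to work, the stain must function, the cells must be able to take up enzyme, and the new preparation must have had a fair opportunity to enter them.

Strong wild-type staining shows that the fixation and staining conditions preserve detectable activity. Strong staining with the reference shows that these knockout cells can acquire enzyme within 24 hours at the doses used. Matching by activity removes a smaller starting dose as the explanation, healthy monolayers argue against toxicity, and untreated knockouts establish the background. Three doses in triplicate across two runs make a handling accident unlikely. X-gal is not very quantitative and could miss a little uptake, but the claim is only that delivery is poor, which blank cells beside a strongly stained reference support.

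What the stain cannot show is where delivery failed. The enzyme might lose activity in warm medium, lack the mannose-6-phosphate needed for efficient uptake, or be degraded quickly after entry. The proposed reading allows all of these, and the stability and phosphorylation work would help separate them. The remaining assumption is that fibroblasts say something useful about the brain. They cannot predict distribution from the ventricles, and an enzyme engineered for another receptor could be undervalued, but no such targeting is described. Neurons also use mannose-6-phosphate receptors, so this failure is a relevant warning, sufficient for a pause even though it does not prove that injection would fail.

We would agree with both the reading and the next step. The assay can run as requested, and if it gives that result, hold the animal work while examining stability and mannose-6-phosphate content.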